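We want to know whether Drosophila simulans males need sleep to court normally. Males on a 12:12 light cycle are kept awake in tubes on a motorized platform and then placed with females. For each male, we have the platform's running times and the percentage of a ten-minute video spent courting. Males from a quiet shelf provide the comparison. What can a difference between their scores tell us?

Use a 16-hour window, and compare it with a shorter one that has equal total shaking and the same finish.

The reason is that a courtship score reflects sleep pressure, mechanical stress and time of day. Comparing shaken with quiet males changes the first two together.

For window length W and fraction of time shaking f, total shaking is D = W × f. Holding D constant requires f₂ = f₁ × W₁/W₂. Taking lights-on as ZT0, ZT12-ZT4 at 15 seconds per minute therefore pairs with ZT20-ZT4 at 30 seconds per minute. Testing both half an hour after ZT4 equalizes clock time and recovery. The main remaining difference is opportunity to sleep, so better courtship after the short window implicates prolonged sleep loss.

W must also be sufficient to produce a deficit. In D. melanogaster, ZT12-ZT0 barely changes morning courtship, ZT16-ZT4 lowers it, and sixteen hours suppresses it strongly. That pattern may not transfer to D. simulans, so pilot all three, checking rebound sleep and walking.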